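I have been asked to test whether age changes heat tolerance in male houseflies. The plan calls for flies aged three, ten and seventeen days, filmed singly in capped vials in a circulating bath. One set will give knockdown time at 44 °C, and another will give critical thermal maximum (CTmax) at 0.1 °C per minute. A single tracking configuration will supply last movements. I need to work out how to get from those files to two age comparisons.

I should expect errors pointing opposite ways. With submerged houseflies, automated knockdown is earlier than manual knockdown at constant heat, while automated CTmax is higher under the same noise threshold. An offset from my 44 °C runs therefore must never be applied to the ramps.

Once the traces are filtered, I'll score some videos of every age in each assay myself. I'll take automated minus manual values and test method and method-by-age effects separately for the two assays. I'll also plot ramp movement against temperature and rewatch straggling endpoints, since a ten-minute delay adds a degree.

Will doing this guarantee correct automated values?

No. It measures disagreement with an observer in my setup, and does not remove or explain it. Faint twitches might go undetected, or debris might register after coma, but neither explanation is confirmed. A threshold calibrated on ramps is also unproven and would need rechecking.

Still, the comparison is enough to act on. I'll keep the tracker where we agree, report any constant gap and compare ages within that assay, and score manually wherever the gap changes with age.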